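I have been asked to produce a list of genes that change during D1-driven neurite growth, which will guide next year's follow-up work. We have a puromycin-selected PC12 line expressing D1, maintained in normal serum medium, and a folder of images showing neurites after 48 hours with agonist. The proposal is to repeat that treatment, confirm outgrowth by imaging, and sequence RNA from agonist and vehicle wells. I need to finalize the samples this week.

My gene list depends on vehicle meaning unstimulated, and I doubt that it does. These cells supply their own dopamine and have probably been activating D1 ever since transduction. Puromycin would not have stopped that. The genes I want could already be switched on in both groups and cancel out.

I should therefore restart the culture, ideally from a new transduction, with 10 µM haloperidol through every passage and at plating. A day after plating I will wash it out well so that agonist can reach the receptor. From then until harvest, both groups get 10 µM reserpine to empty their dopamine stores, because otherwise spontaneous growth resumes. One group also gets 10 µM SKF81297.

For both neurites and RNA, my contrast is reserpine plus agonist against reserpine plus vehicle at 48 hours. The support for this is outgrowth in one line, and I cannot assume reserpine leaves transcription alone. I will submit RNA only once sister wells show a healthy, quiet baseline and clear outgrowth with agonist.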